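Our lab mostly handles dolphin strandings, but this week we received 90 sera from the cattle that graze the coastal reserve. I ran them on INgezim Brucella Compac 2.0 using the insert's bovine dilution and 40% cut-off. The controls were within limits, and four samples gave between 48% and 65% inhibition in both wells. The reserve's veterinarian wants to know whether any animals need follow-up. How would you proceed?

Hastily dismissing those four as artefacts, or diluting them further, could hide infected animals. Livestock dilutions do produce false positives in dolphins, probably because concentrated dolphin serum blocks the kit's antibody nonspecifically, and that is why dolphins are provisionally tested at 1:20. Your samples came from cattle, however, and the dilution and cut-off you used were established for cattle.

With acceptable controls, read the plate as the insert directs. Report four screening positives, and have the veterinarian arrange the usual confirmatory testing and any required notification. No new titration is needed.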